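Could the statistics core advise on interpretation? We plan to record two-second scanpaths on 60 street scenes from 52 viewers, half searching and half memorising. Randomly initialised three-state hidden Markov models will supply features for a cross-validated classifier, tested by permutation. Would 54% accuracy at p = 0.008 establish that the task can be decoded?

Unequal classes often explain a small excess over 50%, but yours are balanced.

However, your test takes one of many possible sets of fitted models as given. Uncertainty from building models stays invisible until they are rebuilt. Antibody binding scores, for example, can look poor on one program's structures and good on another's despite averaging, possibly because one program's models share errors.

Here the builder is the random seed. It can decide significance even across 60 scenes, and permuting labels on fixed fits cannot expose that, so decoding would look more secure than it is.

Please specify ten or more seeds now. For each, we will refit everything, cross-validate and run 2,000 participant-level shuffles, checking that these average near 50%. Your paper should give every seed's accuracy, chance level and p-value, and call the decoding fragile if the verdicts differ.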